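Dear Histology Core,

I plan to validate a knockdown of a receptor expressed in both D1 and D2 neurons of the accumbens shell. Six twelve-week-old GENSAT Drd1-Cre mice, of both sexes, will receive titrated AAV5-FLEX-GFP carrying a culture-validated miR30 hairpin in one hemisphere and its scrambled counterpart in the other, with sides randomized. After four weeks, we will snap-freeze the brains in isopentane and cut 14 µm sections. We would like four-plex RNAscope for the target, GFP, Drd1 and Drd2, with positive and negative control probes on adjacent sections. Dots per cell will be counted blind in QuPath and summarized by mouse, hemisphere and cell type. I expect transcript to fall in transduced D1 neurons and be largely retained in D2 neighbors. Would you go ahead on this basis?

Both D1 and D2 neurons near the injection will take up the virus, but only cells containing Cre should flip the cassette and make appreciable hairpin. Four weeks is normally enough for AAV5 expression to build and the target transcript to settle at a lower level. Heavy expression could stress neurons or saturate their microRNA machinery, although titration and the miR30 backbone limit that risk, and the scrambled side carries a comparable burden.

A D2 neighbor might receive some hairpin through leaky expression or transfer in vesicles, but its dose should be far below that in a recombined cell. Some shell neurons also express both dopamine receptors, and the Cre transgene may not match native Drd1 perfectly. Because identity is read from Drd1 and Drd2 transcripts, double-positive cells can be recognized, and any real loss in D2 neurons will appear in the comparison between hemispheres. Their sparing is therefore being tested directly.

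Within a transduced D1 neuron, hairpin processing consumes some GFP transcript, but enough usually remains for such a sensitive assay. The GFP probe might also bind vector DNA in cells lacking Cre, though sparse nuclear dots generally look quite different from abundant cytoplasmic expression. Newly made target RNA in the nucleus will largely escape silencing, so counts are unlikely to reach zero. Cleaved cytoplasmic messages decay quickly, however, and should not mask a substantial reduction.

At collection, the hairpin is still being produced, and snap-freezing leaves no meaningful interval for the transcript to recover. Both hemispheres undergo the same handling, while the control probes report RNA quality and background. Overlapping cells in 14 µm sections could cause a few dots to be misassigned, which would more likely soften the contrast than create one.

None of these risks seems likely to overturn the comparison, and the expected result is appropriately limited to transcript. It is reasonable to go ahead as planned, with fairly high confidence that the experiment will reveal a selective knockdown if one occurs.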